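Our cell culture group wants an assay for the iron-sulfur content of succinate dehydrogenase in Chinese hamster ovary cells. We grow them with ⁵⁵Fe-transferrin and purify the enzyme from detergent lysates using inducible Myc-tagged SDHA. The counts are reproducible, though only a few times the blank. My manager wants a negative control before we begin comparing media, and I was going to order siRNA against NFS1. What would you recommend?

Order siRNA against SDHB, which ligates all three clusters. NFS1 is a core assembly factor, and its loss drives iron import and mitochondrial iron buildup. That iron may follow your beads, so your intended negative control could read higher than the untreated sample.

Keep SDHA as bait, and use an unrelated Myc-tagged mitochondrial protein as the blank. Give SDHB or scrambled siRNA on days zero and three. Begin labeling with the second dose, induce on day four and lyse on day six.

Accept the run only if total ⁵⁵Fe per milligram of lysate protein matches between groups. Normalize bead counts to input protein and expect SDHB depletion to bring them toward the blank. Blot for SDHA and its partners. Losing SDHB also separates the bait from the heme-bearing membrane subunits, so some of the lost iron may be heme.

Findings vary among labs, and a clean purification of this smaller enzyme might tolerate NFS1 depletion. You can find out by measuring lysate and blank-bead counts with and without that knockdown.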